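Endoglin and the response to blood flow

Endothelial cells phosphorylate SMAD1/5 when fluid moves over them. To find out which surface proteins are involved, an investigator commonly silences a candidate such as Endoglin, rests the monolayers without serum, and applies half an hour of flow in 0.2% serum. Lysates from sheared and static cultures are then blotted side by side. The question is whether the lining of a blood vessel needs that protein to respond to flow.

A question about vessels calls for medium that supplies ligand as blood does. Shear-induced SMAD1/5 signaling depends on BMP9 and BMP10 from serum, and when these are scarce, a co-receptor that captures them can look essential.

Estimate the supply by multiplying serum fraction by the concentration in undiluted serum, roughly 0.5–15 ng/mL for BMP9. The receptor ALK1 responds half-maximally near 50 pg/mL. Medium with 0.2% serum offers only 1–30 pg/mL, whereas 20% offers 100–3,000 pg/mL.

The main experiment therefore uses unstarved cells in 20% serum, static controls included. Shear control and knockdown monolayers at 1 and 30 dyn/cm², ramping up gradually for long high-shear runs, and harvest at 30 minutes and 24 hours. Keep the starved assay as a ligand-limited comparison.

In umbilical vein cells, Endoglin knockdown blunts acute induction in low serum, has no detectable acute effect in rich medium, and raises pSMAD1/5 after a day in rich medium. This pattern awaits confirmation in vessels. Claim a physiological requirement only for a defect that persists with ample ligand.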